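About one uracil per hundred thymines can be enough. In a DNA amplification where excised uracils become sites for a light-up dye, such sparse labelling eventually outshines heavy labelling, probably because tightly packed dyes dim each other and destabilise the DNA.

Now consider yeast, where nicking both flanks of a gene array adds repeats. Weakening one of two strong nicks can add more, possibly because fewer breaks coincide. In each case, you would miss the winner by testing only forceful conditions.

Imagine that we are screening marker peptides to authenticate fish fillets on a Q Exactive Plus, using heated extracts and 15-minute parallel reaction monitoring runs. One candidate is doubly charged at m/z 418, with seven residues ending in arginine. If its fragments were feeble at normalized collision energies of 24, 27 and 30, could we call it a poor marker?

We too have sampled only vigorous conditions, and all may lie where added drive subtracts product. Read collision energy for uracil or nicking, and fragments for brightness or repeats. We might discard a good marker.

You couldn't deduce the number, but on this instrument such peptides usually favour a direct energy of 10–12. Our middle setting converts to about 20, which probably smashes useful fragments. So start at 10, the machine's floor, and step up by 2 until the signal clearly drops. You may see only a downhill slope. If so, report the maximum at the limit, and judge your candidate there.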